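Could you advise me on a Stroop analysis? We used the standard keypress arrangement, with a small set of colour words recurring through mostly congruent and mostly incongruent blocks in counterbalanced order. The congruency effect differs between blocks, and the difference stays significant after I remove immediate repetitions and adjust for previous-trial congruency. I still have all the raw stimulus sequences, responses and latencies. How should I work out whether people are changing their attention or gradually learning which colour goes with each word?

Your result may need neither explanation. Seeing a word reinstates the response last made to it, even after intervening trials, so your adjustments leave much of this influence intact. The reinstated response is especially likely to be right on congruent trials in mostly congruent blocks, which can generate your whole effect. The first two steps below matter most.

1. Return to the unfiltered data. Within each person and block, link every trial to the latest one showing the same word, regardless of colour or distance.
2. Give `match` the value +0.5 where the linked response equals the currently correct one, and −0.5 elsewhere.
3. Create `cong`, `prev_cong` and `last_cong`, coded ±0.5, for the congruency of the current, preceding and linked trials.
4. Discard trials that have no link, or where any of those three responses was wrong.
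5. Test whether the congruency-by-block interaction depends on block position. If so, examine first blocks separately to avoid carryover.
6. Fit a multilevel latency model with `cong * block_type`. Keeping the rows fixed, make three extensions, one adding `cong * prev_cong`, one adding `match`, and one adding `cong * last_cong` for retrieved control states. Compare the interaction and its confidence interval across them.
7. Enter both retrieval accounts together, then remove each and compare fit. Either alone may absorb the effect, and they are only partly separable because a word's congruent presentations share a key.

Support for this explanation is uneven across labs, so check the arithmetic in your data. For each block, calculate p − (1 − p)/(k − 1), where p is the congruent proportion and k is the number of colours. The difference between blocks, multiplied by your matching benefit, should approximate the drop in the interaction.

If nothing remains, report that retrieval of the latest episode is sufficient. If something does, your design cannot choose between attention and cumulative learning. Testing control would call for unbiased diagnostic items.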